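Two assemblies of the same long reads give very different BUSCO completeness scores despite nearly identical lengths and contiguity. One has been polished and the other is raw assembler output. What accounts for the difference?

The difference is almost certainly base accuracy, especially small indels. Raw assemblies of noisy long reads retain insertions and deletions, often in homopolymers, which cause frameshifts and premature stops. BUSCO assesses predicted proteins, so genes that are present get scored as fragmented or missing. Polishing restores the reading frames while barely changing length or N50.

- If the polished assembly scores higher, that is expected, and it's the one to annotate.
- If it scores lower, polishing probably introduced errors, so check for a mismatched model or reads from another individual.

To confirm, compare Merqury QV using accurate reads from the same sample, or inspect a few discrepant genes for frameshifts. Make sure both runs used the same BUSCO version, lineage and predictor, since miniprot tolerates frameshifts better than Augustus.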